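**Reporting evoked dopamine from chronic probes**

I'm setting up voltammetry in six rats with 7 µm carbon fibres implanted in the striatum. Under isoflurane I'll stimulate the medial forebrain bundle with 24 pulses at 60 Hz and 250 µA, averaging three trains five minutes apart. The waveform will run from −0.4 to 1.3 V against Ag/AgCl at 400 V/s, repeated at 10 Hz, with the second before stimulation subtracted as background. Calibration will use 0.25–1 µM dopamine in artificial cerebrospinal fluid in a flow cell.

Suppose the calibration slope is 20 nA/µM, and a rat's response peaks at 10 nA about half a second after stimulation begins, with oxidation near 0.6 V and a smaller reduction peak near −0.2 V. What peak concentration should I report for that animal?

The informative detail is the pair of peaks, with oxidation near 0.6 V and a smaller reduction near −0.2 V. That is the expected voltammogram for dopamine at a carbon fibre with this waveform, and the striatal site and medial forebrain bundle stimulation support that identity. The timing fits too. Twenty-four pulses at 60 Hz last 0.4 seconds, so a maximum at about half a second comes just after the train ends, when released dopamine should be at its highest.

Stimulation also shifts local pH, and background subtraction leaves in any current that the shift produces, so it is reasonable to ask whether some of the 10 nA comes from that. To alter the estimate much, the pH current would have to be several nanoamps at 0.6 V within the first half second. The main pH shift follows changes in metabolism and blood flow, generally developing over seconds and outlasting the dopamine transient. It also gives broad features at other potentials, which would distort the peak pair you describe. With the background taken immediately beforehand, an early maximum and a dopamine-shaped voltammogram, pH should contribute little at the point you are measuring. The five minutes between trains also allow ample time for recovery.

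You can therefore convert the oxidation peak directly using your calibration slope:

10 nA ÷ 20 nA/µM = 0.5 µM.

This lies within your 0.25–1 µM standards, so no extrapolation is needed. Report a peak evoked dopamine concentration of approximately **0.5 µM (500 nM)** for that rat, stating that it is the increase above the prestimulation baseline, averaged over three trains and based on flow-cell calibration.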